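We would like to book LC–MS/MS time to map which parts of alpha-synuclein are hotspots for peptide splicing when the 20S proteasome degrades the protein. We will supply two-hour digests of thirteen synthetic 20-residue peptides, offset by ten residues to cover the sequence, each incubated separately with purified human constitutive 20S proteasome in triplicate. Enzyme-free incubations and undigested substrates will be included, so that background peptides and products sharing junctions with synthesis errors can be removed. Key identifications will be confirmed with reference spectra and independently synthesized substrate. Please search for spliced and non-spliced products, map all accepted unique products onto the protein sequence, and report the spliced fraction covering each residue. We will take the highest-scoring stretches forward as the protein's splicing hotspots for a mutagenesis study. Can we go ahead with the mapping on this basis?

Each digest contains many copies of one short peptide, so I expect spliced products from two sources: fragments joined within one molecule, and fragments joined between two copies. Unless the pieces overlap in sequence, those products look identical. A concentrated 20-residue substrate could therefore score highly because it readily supplies partners to itself, which may say little about the same stretch within alpha-synuclein.

Synthesis errors would ordinarily be my first worry, but the undigested substrates, junction filtering and independent synthesis address them well. Reference spectra likewise reduce the risk of misassignment. I would expect the key products to be real, though that only establishes that the proteasome makes them from these peptides.

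What troubles me is which products can reach the final list. Pieces that never share a substrate cannot be joined, so distant pairings are absent. Meanwhile, the artificial ends supply fragments after one cut that would need two cuts in the protein. Those products may be overrepresented, and counting unique sequences gives a trace product the same weight as a dominant one. The ten-residue overlap offers a second view of most positions, but both views come from short substrates. Dividing by all products does not repair this, since the fraction can also rise where non-spliced peptides are too short or ionize too poorly to be detected.

Could the peptides still preserve local cleavage preferences? Probably in part, but the intact chain may enter the chamber differently and leave different fragments together inside it. I am fairly sure the ranking is too uncertain to choose mutations from. Fortunately, alpha-synuclein is disordered and can be degraded by the 20S proteasome without ubiquitin, so the direct experiment is practical.

I would book the time, but base the map on triplicate digests of full-length alpha-synuclein, with your existing controls. I would stop those digests while intact protein remains, to limit reprocessing of released peptides. Take forward the stretches where splice junctions recur in those digests, and treat the thirteen peptides as supporting evidence.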